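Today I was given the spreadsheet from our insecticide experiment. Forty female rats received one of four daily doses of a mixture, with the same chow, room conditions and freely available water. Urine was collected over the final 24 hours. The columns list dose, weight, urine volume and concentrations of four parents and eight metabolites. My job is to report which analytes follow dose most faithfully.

Each concentration is the end of a chain: a rat absorbs the dose, metabolizes it and excretes some into a day's urine, and our assay recovers a fraction. Water is only one source of variation in that chain, and probably a small one under these conditions. The volume column has its own history, including whatever never reached the tube.

If I multiply the columns, I keep the biological and assay differences and acquire the collection error. For lipophilic parents, whose concentrations may barely follow flow, I might cancel almost nothing in return. More than half my panel could end up fitting worse. Polar metabolites are better prospects, but I should hope for only hundredths of R² and be ready for declines.

This explanation is plausible rather than established, so I will look directly. Having checked volume for a dose trend, I will log the detected concentrations and matching volumes, remove dose-group means, and regress concentration residuals on volume residuals. Pure dilution predicts −1, and conversion breaks even at −0.5. I will also bootstrap rats within groups to compare the two dose fits. Without a clear advantage for amount, I rank the analyte by concentration.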